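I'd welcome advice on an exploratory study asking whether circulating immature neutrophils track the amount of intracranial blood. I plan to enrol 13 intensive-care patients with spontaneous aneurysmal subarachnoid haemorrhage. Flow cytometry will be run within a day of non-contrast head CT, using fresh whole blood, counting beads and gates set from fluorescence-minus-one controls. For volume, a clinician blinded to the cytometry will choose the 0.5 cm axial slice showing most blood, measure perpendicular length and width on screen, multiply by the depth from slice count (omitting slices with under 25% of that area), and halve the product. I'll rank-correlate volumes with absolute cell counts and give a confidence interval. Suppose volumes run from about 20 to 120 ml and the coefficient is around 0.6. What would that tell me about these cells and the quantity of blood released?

On the cytometry side, delay and red-cell lysis can alter neutrophil markers such as CD16, while washing can separate cells from counting beads. With fresh blood, consistent timing and a no-wash protocol, these errors should be small beside the differences between patients.

The step that matters more is the volume formula. Length times width times depth, halved, approximates a solid ellipsoid, which suits a compact intracerebral haematoma. Subarachnoid blood spreads as thin, branching layers through cisterns, fissures and sulci. Diameters drawn across that pattern enclose mostly brain and cerebrospinal fluid. For example, a thin basal star spanning 8 by 7 cm over 3 cm of slices scores 84 ml, although it might contain only a small fraction of that. Your 25% rule also discards thin but widespread blood.

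A constant overestimate would leave ranks intact, but this error depends on distribution. A thin, wide bleed can outrank a thick, localized clot containing more blood, and errors of severalfold are enough to reorder your sixfold range. Choosing borders by eye adds some variation, but even perfectly agreeing raters would share the geometric error, and blinding cannot remove it.

A coefficient of 0.6 would therefore suggest that immature neutrophils are associated with a rough index of how far blood has spread, with a 95% interval of roughly 0.05 to 0.87. It would not establish that they track the quantity released, and you should not report 20–120 ml as blood volumes. Have the same scans segmented slice by slice, recording subarachnoid, ventricular and parenchymal blood separately, with a Hijdra score as a cross-check. Keep your formula for compact haematomas only. Then repeat the correlation, describing the result as CT-visible blood, since some will already have been diluted or cleared.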